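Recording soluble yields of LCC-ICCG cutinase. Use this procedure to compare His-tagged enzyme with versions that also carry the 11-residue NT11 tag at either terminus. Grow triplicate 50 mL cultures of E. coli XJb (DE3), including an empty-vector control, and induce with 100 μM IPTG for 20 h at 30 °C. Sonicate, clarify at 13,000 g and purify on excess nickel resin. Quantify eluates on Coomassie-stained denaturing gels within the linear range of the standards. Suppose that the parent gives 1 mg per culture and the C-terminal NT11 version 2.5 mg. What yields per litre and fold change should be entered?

Each culture is a twentieth of a litre, so I multiply by 20, provided the gel measurements fairly represent the protein recovered. Excess resin prevents a binding ceiling from compressing the difference, the standards cover the linear range, and the empty vector reveals any host protein running at the same position.

I do wonder whether NT11 could disturb folding, especially at the C-terminus, which lies near the native disulfide. A denaturing gel would count inactive protein just as readily as active enzyme. However, this is a short terminal extension on a very stable fold that tolerates C-terminal His tags, and grossly misfolded material would mostly be degraded or pellet during clarification. To erase the gain in functional enzyme, 60% of the tagged product would have to be inactive yet soluble and recoverable, assuming a fully active parent. That seems unlikely, and the quantity being recorded is soluble yield anyway. An activity claim would need its own assay.

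I also consider whether the tag inflates the signal simply by adding mass. Eleven residues contribute roughly 1.4 kDa to a protein of about 29 kDa, or around 5%. Even with a small change in dye binding, that cannot explain a 150% increase.

Cutinases can also leak from E. coli during long inductions, so harvesting cells may leave some enzyme in the medium. For that to explain the whole difference, the parent would have to lose at least 60% of its product, with the tagged version losing far less. Nothing here suggests such a disparity between constructs with the same catalytic domain, and recovered yield would remain correct regardless.

I would enter 20 mg/L for the parent and 50 mg/L for the C-terminal NT11 version, a 2.5-fold yield, labelled as purified soluble protein per litre of culture.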